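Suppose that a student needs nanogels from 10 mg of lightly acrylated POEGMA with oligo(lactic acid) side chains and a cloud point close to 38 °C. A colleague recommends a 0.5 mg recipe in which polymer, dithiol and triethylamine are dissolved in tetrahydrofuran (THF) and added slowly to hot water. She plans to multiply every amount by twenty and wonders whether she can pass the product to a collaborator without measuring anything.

Heat gathers these chains into particles even without crosslinks, so only cooling reveals a network. Reagents heated together in water yield particles that redissolve, whereas THF delivery yields particles that persist and swell. That holds at 0.5 mg but is unproven at twentyfold scale, so she needs a check.

She should therefore drip the reagents in 20 mL of THF into 60 mL of rapidly stirred, unsalted water, vented in a hood, and maintain 70 °C for two hours. She should send the batch once light scattering shows swelling at 25 °C and shrinkage on reheating, while a control lacking dithiol dissolves.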